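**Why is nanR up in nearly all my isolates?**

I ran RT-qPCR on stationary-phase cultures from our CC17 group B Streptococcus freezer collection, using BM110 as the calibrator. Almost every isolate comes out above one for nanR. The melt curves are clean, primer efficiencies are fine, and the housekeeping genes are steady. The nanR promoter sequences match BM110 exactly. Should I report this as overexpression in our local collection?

**Best answer**

Calibrating to a laboratory strain from the same lineage is standard, but calling the result overexpression assumes that strain is typical. BM110 is unusually low. It lacks SagCOH1II, a restriction-modification system present in around nine in ten CC17 isolates. The system obstructs transformation, which explains why BM110 is so convenient, and its methylation upstream of nanR boosts transcription. Ordinary sequence comparisons cannot show that mark.

Check BM110 and your isolates for intact copies of the system. Then digest their genomic DNA with an enzyme that the methylation blocks. Carrier DNA should survive, while BM110 DNA should be cut. Confirm that the recognition motif lies just upstream of nanR, too.

Now replot normalized expression by carriage, with one point per isolate, and put a carrier control beside BM110 in future runs. You should see carriers high and noncarriers near BM110. Natural CC17 noncarriers are poorly characterized, so investigate other causes if yours are also high. If the pattern holds, report higher expression in carriers relative to a noncarrying calibrator.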